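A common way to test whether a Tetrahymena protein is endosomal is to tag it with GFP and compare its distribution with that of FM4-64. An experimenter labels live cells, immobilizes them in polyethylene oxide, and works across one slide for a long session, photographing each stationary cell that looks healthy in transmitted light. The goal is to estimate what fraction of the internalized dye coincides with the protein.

Question 1: What does this way of choosing cells overlook?

Answer: Healthy-looking cells can contain apparent multivesicular phagosomes, possibly a stress response to immobilization. These gather FM4-64 and can pass for endosomes. They become more common as the mount ages, especially in polyethylene oxide.

Question 2: How should cells be chosen instead?

Answer: With GFP hidden, focus through each cell in the dye channel, looking for phagosome-sized bodies enclosing smaller vesicles. Ordinary food vacuoles and posterior endosome clumps do not count. Following a rule fixed beforehand, photograph and score only cells with few or none. Reject affected cells entirely, since their other trafficking may be disturbed. Replace slides often, and log rejections and mounting times.

Question 3: How far off could an unscreened estimate be?

Answer: Bodies that lack the protein and hold a fraction f of the dye multiply its score by 1 − f, so holding a third lowers it by a third. Bodies that carry the protein or autofluoresce could raise it. The artifact has only been described qualitatively, so check these predictions by plotting overlap and rejection rate against time since mounting.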